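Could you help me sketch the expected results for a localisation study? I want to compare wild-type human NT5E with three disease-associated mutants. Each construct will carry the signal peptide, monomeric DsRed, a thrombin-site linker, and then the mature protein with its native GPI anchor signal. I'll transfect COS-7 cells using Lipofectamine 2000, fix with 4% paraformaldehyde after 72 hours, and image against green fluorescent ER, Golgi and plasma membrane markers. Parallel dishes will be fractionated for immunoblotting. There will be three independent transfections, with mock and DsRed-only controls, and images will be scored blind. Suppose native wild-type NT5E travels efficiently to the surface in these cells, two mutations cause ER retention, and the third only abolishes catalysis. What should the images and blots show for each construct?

NT5E folds and dimerises in the ER, receives its GPI anchor there, and passes through the Golgi to the outer face of the plasma membrane. Could adding about 26 kDa of DsRed disturb that route? It would have to block targeting, impair folding or cause aggregation. Your design preserves both targeting signals, uses a monomeric tag, and places it on a linker at the N terminus, away from the C-terminal domain that mediates dimerisation and anchoring. All four constructs share the tag, and the wild-type fusion will show directly whether it permits export. Any effect on catalysis is immaterial to these readouts. I would expect the fusions to follow the native proteins.

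On blots, the fusions should run at roughly 90 to 100 kDa. ER forms carry immature glycans and may run slightly faster than surface forms. Both are membrane-associated, so they will separate only in fractions that resolve ER from plasma membrane. Mock cells should show no red signal or DsRed band, while DsRed alone should fill the cytoplasm and nucleus and give a soluble band near 26 kDa.

Wild-type NT5E should outline the cell and overlap the plasma membrane marker, with some ER and Golgi signal from protein in transit, especially in bright cells. Its mature band should be enriched in the plasma membrane fraction.

The two retained mutants should give a reticular and perinuclear pattern matching the ER marker, with little Golgi or surface signal. Their bands should be concentrated in ER-containing fractions and may be weaker because of degradation.

The catalytic mutant should look like wild type in both images and blots, since only an activity assay, such as AMP hydrolysis, would reveal its defect. You should therefore see two constructs at the surface and two held in the ER.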